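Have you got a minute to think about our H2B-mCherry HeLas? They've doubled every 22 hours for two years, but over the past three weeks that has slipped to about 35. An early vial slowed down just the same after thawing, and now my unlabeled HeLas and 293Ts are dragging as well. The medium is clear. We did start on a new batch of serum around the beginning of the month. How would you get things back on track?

The new serum is much the likeliest cause, since the timing fits and every culture is affected, including the early vial. Mycoplasma comes next, because it leaves medium clear and could have reached the thawed cells too.

1. Test all three lines for mycoplasma now, by PCR on medium from dense cultures unfed for two or three days. If positive, discard them, replace opened reagents, clean the hood and incubator, and thaw clean stocks.
2. Meanwhile, compare the new serum with the old lot, or a neighbor's proven one, in the same fresh base medium. Seed 50,000 cells per well in six-well plates and count duplicates daily for four days. Recovery may take a couple of passages.
3. Include your current bottle of complete medium. If only that is slow, suspect aged glutamine or a preparation error and replace it.
4. If everything stays slow and tests clean, independently verify 37°C and 5% CO2, and try another incubator.

If it is the serum, ask the supplier for a replacement, test two or three lots, and reserve a year's supply of the best. Then restart from vials frozen before the slowdown and confirm the 22-hour doubling. Keep your remaining early vials frozen until then, and flag this month's experiments, especially anything involving cell-cycle timing.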